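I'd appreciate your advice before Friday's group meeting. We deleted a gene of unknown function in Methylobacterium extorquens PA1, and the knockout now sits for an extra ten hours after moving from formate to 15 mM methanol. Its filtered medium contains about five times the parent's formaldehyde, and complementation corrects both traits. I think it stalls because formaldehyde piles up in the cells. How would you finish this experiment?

Complementation ties both traits to the gene, but your knockout could be spilling formaldehyde while keeping a normal pool and surviving perfectly well. Look inside it.

Repeat the switch beside the parent, starting at about OD600 0.2 for adequate pellets. At two- to three-hour intervals, count colonies and harvest 5 mL. Remove all medium, bead-beat in buffer, and measure formaldehyde with Purpald. Divide the amount in the whole lysate by the harvested cells' combined volume. Your explanation gains support, though not proof, if that concentration rises above the parent's while viability drops.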